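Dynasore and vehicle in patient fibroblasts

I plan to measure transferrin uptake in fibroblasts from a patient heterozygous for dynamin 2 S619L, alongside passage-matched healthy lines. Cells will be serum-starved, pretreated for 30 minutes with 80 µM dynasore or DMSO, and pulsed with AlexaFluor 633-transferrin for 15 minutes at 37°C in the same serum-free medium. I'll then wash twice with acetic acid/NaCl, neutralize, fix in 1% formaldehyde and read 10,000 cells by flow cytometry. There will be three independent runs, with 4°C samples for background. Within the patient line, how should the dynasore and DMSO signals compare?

Let's follow the transferrin. It binds its receptor, enters a clathrin-coated pit, and becomes protected from our acid wash once dynamin pinches the vesicle off. After we subtract the 4°C background, fluorescence mainly reports internalised ligand. Dynasore inhibits that scission step, so the question is whether these cells have dynamin-dependent uptake left to inhibit.

Could S619L already have removed it? We would need uptake in DMSO to be almost at background for dynasore to make no difference. These cells retain a wild-type allele, and the mutation disturbs dynamin's autoinhibition rather than simply eliminating the protein. A partial endocytic defect is possible, but near-total loss is unlikely in growing fibroblasts, and a 15-minute pulse should give us plenty of signal.

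We might also wonder whether the cells have compensated by making more dynamin 1. That could narrow a difference between patient and healthy lines. To erase the drug effect, though, the replacement route would have to resist dynasore, and dynasore inhibits dynamin 1 as well as dynamin 2. Even substantial compensation would leave our within-line comparison pointing the same way.

Finally, will the drug stay active? Serum proteins blunt dynasore, and its effect reverses quickly on washout. We are using serum-free medium, and 80 µM for 30 minutes is a suitable exposure. With the drug still present in that same medium during the pulse, we have little reason to expect escape.

So we should see a clearly lower signal with dynasore than with DMSO in the patient line. As a rough estimate, background-subtracted median fluorescence should fall by 50 to 90%, probably staying somewhat above the 4°C control. That would show that the patient cells retain dynasore-sensitive uptake, while the comparison with healthy lines in DMSO addresses whether their baseline uptake is altered.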